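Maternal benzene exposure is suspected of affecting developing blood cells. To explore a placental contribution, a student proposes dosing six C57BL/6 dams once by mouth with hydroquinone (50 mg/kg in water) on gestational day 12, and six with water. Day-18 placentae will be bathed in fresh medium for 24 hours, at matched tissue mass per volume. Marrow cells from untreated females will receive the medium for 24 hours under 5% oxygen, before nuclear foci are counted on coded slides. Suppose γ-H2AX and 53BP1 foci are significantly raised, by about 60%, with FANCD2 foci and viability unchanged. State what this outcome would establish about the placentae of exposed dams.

Let's put the two media side by side and ask what differs besides what the placentae release. The obvious candidate is hydroquinone itself, which only one group received and which can damage marrow DNA directly. If we spread 50 mg/kg evenly through the dam, we start at roughly 0.5 mM. But hydroquinone is rapidly conjugated and excreted, and we wait 144 hours. Even a generous ten-hour half-life gives a fall of over ten-thousandfold, before placental growth and dilution into medium. We end up at nanomolar levels or below, when we would need roughly micromolar levels. What persists is mostly covalently bound to protein and is not readily released as active compound, so carryover is a poor explanation.

Next we ask whether the effects of conditioning really cancel. Both sets of explants consume nutrients and suffer some injury in culture, but gestational age, tissue mass per volume, incubation and maternal gavage are matched. Exposed tissue would have to exhaust or foul its medium considerably more than control tissue. We would then expect some loss of viability or signs of replication stress, and neither viability nor FANCD2 has moved. That makes a gross difference in medium quality unlikely.

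Finally, does unchanged FANCD2 undermine the damage reading? It mainly marks stalled forks and crosslink repair in S phase, whereas γ-H2AX and 53BP1 together mark a double-strand break response. We can readily have the second without the first.

So, taking the dam as our unit, we can conclude that a single maternal hydroquinone dose leaves placentae altered six days later, such that what they release in culture raises double-strand break signalling in unexposed marrow cells without detectably killing them. That supports an indirect placental contribution. We have not yet identified the factor, or shown that it reaches fetal blood cells in vivo or that benzene exposure does the same.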